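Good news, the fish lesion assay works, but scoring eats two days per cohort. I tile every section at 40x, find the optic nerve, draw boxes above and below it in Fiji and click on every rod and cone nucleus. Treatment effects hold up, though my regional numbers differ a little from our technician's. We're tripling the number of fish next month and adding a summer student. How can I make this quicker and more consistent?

I'd image and count less, and let a Fiji macro place the boxes. Box placement is the likeliest reason your regional numbers differ, because damage changes steeply with position along the retina.

Take a quick 10x overview of three central sections per fish. Have the macro use a traced retinal arc to mark 100 µm windows at, say, 10, 40 and 70% of the way from its midpoint to each margin, then capture only those at 40x. Use the midpoint because the zebrafish nerve lies in the ventral half, so splitting there scores central damage as dorsal. If you keep your old boxes for comparison with earlier cohorts, label them dorsal or ventral to the nerve. Check by subsampling an old cohort that the windows catch the lesion and your treatment effects survive.

For counting, try StarDist in Fiji or Cellpose, correcting the output by hand. Validate it on about twenty manually counted boxes, including severe lesions, where debris gets mistaken for nuclei. Cones usually segment better than packed rods. If correcting rods takes as long as clicking, use nuclear rows or rod layer area per unit length instead.

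Before scaling up, you and the technician should count ten identical boxes blind. Agreement points to placement as the problem, while disagreement means you need written rules for borders, pyknotic nuclei and rod versus cone identity. Those boxes can become the student's training set, with agreement within about 10% as the target. Code the filenames, save the ROIs and give each scorer a mix of treatments, so that scorer differences can't mimic an effect.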